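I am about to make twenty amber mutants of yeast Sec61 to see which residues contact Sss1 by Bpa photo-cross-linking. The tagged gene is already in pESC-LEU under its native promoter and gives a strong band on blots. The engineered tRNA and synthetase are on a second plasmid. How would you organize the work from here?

Your choice of pESC-LEU stands out. A leucine tRNA gene starts 463 nucleotides upstream of its LEU2 coding sequence and is reported to cut Bpa incorporation substantially. All twenty mutants would inherit it, potentially hiding real Sss1 contacts.

Delete its HpaI–SfoI segment before mutagenesis, then religate the blunt ends. If either enzyme cuts elsewhere, including within SEC61, use inverse PCR instead, sparing the LEU2 promoter. Confirm the junction and leucine-independent growth. Screen any replacement LEU2 vector for this gene too. The evidence is only qualitative, so try one mutant on both backbones.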